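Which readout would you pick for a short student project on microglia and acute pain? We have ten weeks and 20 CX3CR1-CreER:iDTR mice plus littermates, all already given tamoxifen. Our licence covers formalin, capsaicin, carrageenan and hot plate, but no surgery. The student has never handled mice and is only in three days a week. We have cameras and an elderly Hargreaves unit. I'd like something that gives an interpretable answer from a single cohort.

I'd pick formalin, scored from video. It needs little handling and gives both acute nociception and a second phase involving central sensitisation, where a microglial effect is more plausible.

1. Use weeks 1 to 3 for handling and scoring practice, and pilot the formalin on spare littermates. Allow at least four weeks between tamoxifen and DT.
2. Give both genotypes two intraperitoneal DT doses of 50 µg/kg, 48 hours apart, and test three days after the last. DT also kills DRG macrophages, which can promote pain, but their numbers should recover by then while spinal microglia remain depleted. The timing may vary, so check it first by staining a few mice. Run batches balanced for sex and genotype, with you covering dosing.
3. Habituate for 30 minutes, then have an experienced person inject 20 µl of fresh 2.5% formalin into one hind paw. Film for an hour, with a mirror so the paw stays visible.
4. Have the student score licking blind in five-minute bins, with total licking at 10 to 60 minutes as the primary outcome.
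5. Perfuse that day and stain cord and DRG for Iba1 and paw skin for F4/80, since macrophage loss can also reduce the second phase. Brain microglia are ablated too, so you can't assign an effect to the cord alone.

Keep to two groups, as up to 20 each will only reliably detect a fairly large effect. A hot plate test before formalin is a cheap addition for baseline heat sensitivity. Capsaicin is quicker to score but less informative, and carrageenan with Hargreaves is better for hyperalgesia only if you have a practised tester and a reliable unit.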